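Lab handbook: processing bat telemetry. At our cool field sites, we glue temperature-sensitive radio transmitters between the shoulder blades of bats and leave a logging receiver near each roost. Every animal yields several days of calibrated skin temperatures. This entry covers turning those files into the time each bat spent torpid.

Set each bat's torpor cutoff at its 80th percentile minus 3°C.

1. Pool all its valid readings, because whole days can be cold.
2. Take the percentile and subtract 3°C. Avoid modal or pre-emergence references, since skin can stay cold for days, even at departure, lowering the cutoff and hiding torpor.
3. Plot the percentile on the trace to confirm that it lies among truly warm readings, which must exceed about a fifth of the record. Otherwise, report durations as lower bounds.
4. Try other percentiles and margins, because these lack physiological validation.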